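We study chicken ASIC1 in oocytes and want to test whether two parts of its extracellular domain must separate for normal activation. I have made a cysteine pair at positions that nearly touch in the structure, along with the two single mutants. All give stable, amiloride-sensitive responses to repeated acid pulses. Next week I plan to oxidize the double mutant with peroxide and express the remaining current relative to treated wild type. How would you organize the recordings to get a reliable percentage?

Current lost during peroxide treatment can come from a lone engineered cysteine as well as from a linked pair. The lone-cysteine loss can be large, DTT may not restore it, and wild type cannot reveal it. Your planned ratio could therefore exaggerate the link's effect. I would add a short copper exposure, which can join a close pair while leaving controls unaffected.

Take wild type, both singles and the double through this schedule, keeping the acid pulses identical.

1. Apply 10 mM DTT alone for two to five minutes. If only the double responds, it may already be bonded, so reduce and wash it before trying oxidants.
2. Using fresh oocytes, perfuse 1 µM copper sulfate for about 40 seconds. Begin with wild type, since some channels are inhibited by copper itself.
3. Wash, measure, and apply 10 mM DTT for one minute. Look for a change restricted to the double that persists after washing and reverses on reduction.
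4. In another set, apply 0.045% peroxide for three minutes, wash for one and apply DTT for two. Include the singles in the reversal test, because an unrecovered loss beyond wild type's marks a side reaction.
5. Take your percentage from whichever reagent perturbs the controls less. Peroxide is fine if both singles track wild type.

Divide each construct's amiloride-sensitive current after treatment by its starting value to obtain R. Independent effects without a link predict R_expected = R_single1 × R_single2 / R_wildtype. Your percentage is 100 × (1 − R_double/R_expected). This is approximate because both reactions consume the same thiols, so compare reagents if the correction is large.

The copper conditions come from one pair in mouse ENaC and need confirming with your ASIC1 controls. Describe the outcome as whole-cell inhibition, since the linked fraction is unknown. Also leave open whether copper catalyzed a disulfide or bridged the thiols, as DTT would undo either.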